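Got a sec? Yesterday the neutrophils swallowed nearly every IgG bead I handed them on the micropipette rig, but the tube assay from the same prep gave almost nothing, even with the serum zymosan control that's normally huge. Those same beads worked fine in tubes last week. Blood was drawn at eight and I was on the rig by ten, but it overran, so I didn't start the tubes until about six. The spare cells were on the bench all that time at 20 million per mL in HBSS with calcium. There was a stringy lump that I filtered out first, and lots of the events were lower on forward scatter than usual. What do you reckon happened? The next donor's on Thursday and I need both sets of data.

Your neutrophils most likely deteriorated on the bench. Eight hours, crowded and in calcium, encourages activation, clumping and death. The stringy lump was probably DNA with trapped cells, and low forward scatter fits dying ones. The failed zymosan also points away from the beads.

For Thursday:

1. Run the tubes first, or have a colleague run them alongside the rig. Fix and read later, unless your readout uses trypan quenching or pHrodo, which you should read live.
2. Hold the rig cells at 2 to 5 million per mL in calcium- and magnesium-free HBSS with 0.1% HSA, in polypropylene at room temperature. Restore both cations just before use.
3. Check viability and scatter before each assay, and keep the zymosan control.

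If the tubes must run late, arrange a second draw.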